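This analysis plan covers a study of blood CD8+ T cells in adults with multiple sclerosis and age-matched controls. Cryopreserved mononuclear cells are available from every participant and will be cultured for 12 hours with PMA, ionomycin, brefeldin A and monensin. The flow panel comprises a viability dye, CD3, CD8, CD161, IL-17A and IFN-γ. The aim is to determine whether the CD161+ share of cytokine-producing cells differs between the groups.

**Rationale.** CD161 will be stained after permeabilization, alongside the cytokines. PMA/ionomycin sharply reduces its surface expression, apparently through internalization, so conventional surface staining would underestimate the endpoint. Clone DX12 still detects CD161 in fixed, permeabilized cells and recovers at least part of the signal.

**Procedure.**

1. Reserve an unstimulated aliquot from each participant and process it identically.
2. Apply the viability dye, then stain surface CD3 and CD8.
3. Fix and permeabilize with a Foxp3/transcription factor buffer set, then block Fc receptors.
4. Incubate with DX12, anti-IL-17A and anti-IFN-γ in permeabilization buffer for 30 minutes at 4°C.
5. Wash twice in permeabilization buffer and acquire.
6. Gate against permeabilized fluorescence-minus-one controls, and inspect an internal CD161-negative population for nonspecific binding.

**Endpoint.** For each participant and cytokine, the number of CD161+ cytokine-positive CD8+ T cells will be divided by the number of all CD8+ T cells positive for that cytokine. These fractions will be compared between groups and reported as combined surface and intracellular CD161.

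**Validation.** Because supporting evidence is limited, stimulated and unstimulated cells from a few donors will first be stained for CD161 either before fixation or after permeabilization. For each order, retention equals the stimulated CD161+ frequency divided by the unstimulated frequency. The later stain should bring retention closer to one. If it remains low, we will examine cell death and shorten the stimulation.

Unstimulated cells should give similar frequencies with both orders. A lower value after permeabilization suggests epitope damage, and a higher one suggests background or an existing intracellular pool. Any substitute clone or buffer will require separate validation.

**Limits.** Recovery may be partial, and internalized CD161 cannot be distinguished from new protein trapped by the inhibitors. Establishing expression before activation would require sorting first. CD161 will not serve as a surrogate for IL-17A.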